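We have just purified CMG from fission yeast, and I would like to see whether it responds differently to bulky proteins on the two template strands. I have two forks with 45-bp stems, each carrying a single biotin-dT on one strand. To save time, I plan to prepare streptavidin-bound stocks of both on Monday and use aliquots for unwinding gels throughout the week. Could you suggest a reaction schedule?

Store those forks bare and attach the protein within each reaction, once CMG is in place. A preassembled obstacle on a short stem can interfere with loading enough to lose roughly half your product, making both strands appear to matter.

On Monday, test the attachment. Incubate each protein-bound duplex with free biotin for 10 minutes at 30°C and look for loss of the shift. I would use traptavidin, because streptavidin's grip on ordinary biotin-dT weakens once the strand is paired. Also establish how quickly binding saturates.

On assay days, begin with 5 nM DNA, 50 nM CMG and 0.1 mM ATPγS. Two hours at 37°C is a starting condition that your enzyme may need adjusted. Bind traptavidin next, then give 2.5 mM ATP and excess biotin for 10 minutes at 30°C. Finish with 0.5% SDS, 20 mM EDTA and micromolar competitor oligo, and load a native gel without heating.

Expect strong leading-strand inhibition. I cannot predict the loading penalty for your preparation, so compare both addition orders against unblocked DNA.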